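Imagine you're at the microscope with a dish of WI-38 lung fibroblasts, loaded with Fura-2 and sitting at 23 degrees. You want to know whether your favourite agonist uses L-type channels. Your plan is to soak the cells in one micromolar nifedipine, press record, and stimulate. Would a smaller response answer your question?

It wouldn't, because nifedipine alone pushes the signal up in these cells, and you started watching too late to see it. That can fake block or hide it. Another pathway might be responsible, or ultraviolet damage to the drug. That question is open.

So record first, then add the drug, with a vehicle control alongside. If only nifedipine lifts the trace, abandon it. Try depolarising with about fifty millimolar potassium, replacing sodium. That's a starting point, with no guarantee. If calcium enters, insist on an unrelated blocker that's quiet alone and cuts both the potassium and agonist responses.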